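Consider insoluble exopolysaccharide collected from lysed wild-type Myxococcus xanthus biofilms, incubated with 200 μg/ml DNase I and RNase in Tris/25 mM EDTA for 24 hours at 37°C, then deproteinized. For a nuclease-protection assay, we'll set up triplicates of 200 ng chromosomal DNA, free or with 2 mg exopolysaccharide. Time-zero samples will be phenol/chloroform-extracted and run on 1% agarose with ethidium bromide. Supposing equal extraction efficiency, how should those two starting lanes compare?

DNase I needs divalent cations, normally magnesium and calcium, and 25 mM EDTA sequesters both. We should therefore expect almost no DNA digestion during the cleanup, however generous the enzyme dose or incubation time. RNase A needs no metal and will still work. Our starting material contains both matrix DNA and chromosomes released by lysis, and deproteinization is not designed to remove either.

How much would matter? If DNA made up just 0.01% of the preparation, 2 mg would contribute 200 ng, as much as we deliberately add. At 0.1%, it would contribute ten times our input.

With equal extraction efficiency, we therefore expect the exopolysaccharide lane to be brighter than the free-DNA lane, possibly much brighter, with extra high-molecular-weight material or a smear. Any DNA surviving at later times could then be carryover that we mistake for protection of our added DNA. We should repeat the cleanup with magnesium and calcium and without EDTA, remove the enzyme, and confirm that an extract of exopolysaccharide alone gives an empty lane.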